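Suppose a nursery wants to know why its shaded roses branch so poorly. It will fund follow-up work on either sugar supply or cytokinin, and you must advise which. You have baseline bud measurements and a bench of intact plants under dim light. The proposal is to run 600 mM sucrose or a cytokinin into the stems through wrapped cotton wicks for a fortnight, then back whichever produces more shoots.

Your advice will only be sound if both treatments get into the plant. Dilute hormone travels well along a wick. Sugar at 300 mM or more can crystallize on the fibers despite the wrapping, cutting the dose by an unknown amount. You could steer the nursery away from sugar without ever having tested it.

So keep the concentration and change the way in. Use the rachis, the central stalk of the compound leaf, which can drink directly from the liquid.

First, prepare sucrose at 205 grams per liter and support a filled 1.5 milliliter tube beside the leaf at your target node. Second, take off every leaflet except the pair closest to the stem. Third, put the freshly cut tip straight into the tube to limit air entry, and top up so that it stays covered. Fourth, after one week, cut off another half centimeter and return it immediately. Do that sooner if the tube is losing no more weight than an evaporation blank.

Now add controls. Feed matching mannitol, which roses do not metabolize, by the same route. Give the cytokinin benzylaminopurine by wick at 50 to 500 micromolar, alongside solvent-only wicks, to establish that the buds can grow.

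Then confirm delivery. Supply about three percent of the sucrose with a carbon-13 label, and on days four and eight sample the bud's internode and both neighbors. Calculate δ¹³C = (R/0.0112372 − 1) × 1000, in per mil, where R is the ¹³C:¹²C ratio. Values above those of water-fed plants show arrival in the stem. To claim arrival in buds, sample buds too.

This procedure rests on one cultivar, so keep weighing through the second week, where uptake is less certain. If sugar arrives and only cytokinin releases buds, you have grounds to favor cytokinin, at that light level.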